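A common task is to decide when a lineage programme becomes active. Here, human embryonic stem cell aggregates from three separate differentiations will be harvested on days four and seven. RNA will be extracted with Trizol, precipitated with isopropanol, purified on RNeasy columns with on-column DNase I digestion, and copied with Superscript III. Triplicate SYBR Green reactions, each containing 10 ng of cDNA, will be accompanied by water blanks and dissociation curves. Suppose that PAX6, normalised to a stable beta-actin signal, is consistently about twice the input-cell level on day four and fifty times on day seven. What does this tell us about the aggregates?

The aggregates are activating a neuroectodermal programme, with little induction by day four and most of the rise occurring between days four and seven.

PAX6 is an early marker of human neuroectoderm and is expressed at very low levels in undifferentiated cells. A doubling from that baseline is about one PCR cycle, suggesting a slight start at most. Fiftyfold is between five and six cycles, far beyond normal technical variation, and it recurs in three differentiations against a stable reference.

Could genomic DNA be supplying the signal? Water blanks would not reveal it, but Trizol extraction, column purification and DNase digestion leave very little. Any residue would also have to increase enormously and selectively in every day-seven preparation to mimic this pattern. A similar trace in all samples would instead raise the baseline and shrink the fold change, so carryover does not explain the result.

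The measurement is an average across cells, so it does not give the fraction that has become neural, but neural differentiation is clearly under way by day seven.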